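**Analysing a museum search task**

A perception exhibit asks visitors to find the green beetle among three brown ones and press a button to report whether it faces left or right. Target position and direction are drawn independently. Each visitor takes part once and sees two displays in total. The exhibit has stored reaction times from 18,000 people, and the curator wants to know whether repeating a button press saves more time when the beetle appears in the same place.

In long trial sequences, priming can look confined to one position at the latest trial while responses from two or more trials back help elsewhere. Such data call for several lags and a comparison of spatial rules. Here, the first display is a visitor's entire history, so the ordinary comparison is sufficient.

Keep visitors who answered both displays correctly. Regress the second reaction time on response repetition, position repetition and their interaction. Report the switch-minus-repeat benefit for unchanged and changed positions, with confidence intervals. The interaction answers the curator's question.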